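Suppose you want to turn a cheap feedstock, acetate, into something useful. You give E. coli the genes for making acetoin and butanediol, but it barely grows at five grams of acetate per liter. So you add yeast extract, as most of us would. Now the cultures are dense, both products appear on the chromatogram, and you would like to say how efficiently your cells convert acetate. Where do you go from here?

Change the medium first. Use mineral salts, acetate, vitamins and a single dose of aspartate, about 0.9 grams per liter. If possible, choose a host without ldhA and adhE, even for aerobic work. Why? Those dense cultures may be making nearly all their product from the extract. Leaving out acetate exposes that, but arithmetic cannot make cells convert it. Keep that control in the new medium, subtract its total diols, and divide by acetate consumed. Strains differ in their need for aspartate, so try several doses, including none.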